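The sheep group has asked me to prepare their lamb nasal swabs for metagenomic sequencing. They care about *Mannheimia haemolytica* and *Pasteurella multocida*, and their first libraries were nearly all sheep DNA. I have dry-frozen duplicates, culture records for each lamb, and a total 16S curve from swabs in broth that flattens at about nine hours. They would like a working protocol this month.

A quick decision to stop at nine hours could make a late grower look absent. The 16S curve follows whatever dominates, and a minor species can keep climbing beneath it. In cattle swabs, *Histophilus somni* can peak around 14 hours, long after *M. haemolytica* at 8 and total 16S at 10. It does so in aerated broth despite its reputation for needing CO₂ and supplements, so I won't predict behavior from pure-culture requirements either.

I need a curve for each target. I'll give each known-positive and known-negative duplicate its own 14 mL of brain heart infusion plus 1% glucose, stirred hard at 35°C under a breathable seal. I'll spin down 1 mL at 0, 8, 10, 12, 14 and 16 hours for species-specific and 16S qPCR on equal amounts of DNA.

Positives get their own plots, because pooling could bury an uncommon target. I'll take the time when both species are jointly highest, checking that negatives stay distinguishable. The cattle timings are tentative and may not transfer to lambs, so I'll sample longer if either curve is still rising.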